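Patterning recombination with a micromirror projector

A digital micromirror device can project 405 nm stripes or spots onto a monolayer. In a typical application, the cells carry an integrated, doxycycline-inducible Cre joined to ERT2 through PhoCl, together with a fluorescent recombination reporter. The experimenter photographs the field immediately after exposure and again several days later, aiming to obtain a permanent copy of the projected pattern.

Pattern quality depends first on the protein. Cre bearing PhoCl and ERT2 on both termini may show crisp red stripes that never become recombined stripes. Use Cre-PhoCl-ERT2-linker-ERT2, in which full-length Cre has an unobstructed N-terminus and escapes both anchors through one cleavage.

Switching between stripes can reflect leak, which grows with expression. Limit induction to 24 hours, starting at 2-10 nM doxycycline, and project soon after washout. Since few cell types have been examined, validate each line by reporter switching in exposed and dark cultures after five to six days.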